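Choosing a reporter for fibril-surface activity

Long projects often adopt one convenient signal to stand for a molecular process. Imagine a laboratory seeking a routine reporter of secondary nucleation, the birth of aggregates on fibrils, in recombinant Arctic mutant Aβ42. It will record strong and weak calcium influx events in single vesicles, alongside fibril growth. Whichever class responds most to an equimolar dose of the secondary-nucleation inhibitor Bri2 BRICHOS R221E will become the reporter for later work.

That rule risks choosing a reporter of the wrong process. With wild-type recombinant Aβ42, BRICHOS suppresses strong oligomers even after they form, yet the weak ones behave as secondary products. It preferentially suppresses the strong Arctic population too, although action after formation is not established there.

Divide an untreated Arctic sample at the aggregation midpoint. Incubate the halves briefly with equimolar BRICHOS or buffer, and count each class against a BRICHOS-only control. If activity survives, confirm the candidate by checking that sonicated seeds, at 2.5% of the monomer concentration, favour it.

If activity drops, require agreement from seeding, an unrelated secondary-nucleation inhibitor, and joint fits of oligomer and fibril curves across concentrations that allow for fibril-independent formation.

A student might ask, "Will all that definitely give us a usable reporter?"

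No. A population can be supplied by both routes, and the tests may disagree. Adopt an event class only if the evidence converges, and otherwise measure secondary nucleation from standard fibril kinetics.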